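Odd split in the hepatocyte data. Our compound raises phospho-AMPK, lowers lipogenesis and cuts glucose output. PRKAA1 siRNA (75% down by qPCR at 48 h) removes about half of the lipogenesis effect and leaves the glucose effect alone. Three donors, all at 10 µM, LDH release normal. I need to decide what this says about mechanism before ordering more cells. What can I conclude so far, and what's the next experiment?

So far, AMPKα1 appears to contribute to the lipogenesis effect, while the glucose mechanism is unresolved. My bet is that the split is real, since AMPK suppresses lipogenesis directly through ACC, whereas compounds such as metformin can lower glucose output without it. You can't claim AMPK independence yet, though. PRKAA2 is untouched, and a 75% fall in mRNA at 48 hours may leave plenty of α1 protein.

The likeliest explanation is mild mitochondrial inhibition, which raises AMP and so both activates AMPK and restrains gluconeogenesis directly. Normal LDH doesn't exclude that. Next is that α2 carries the glucose response, since isoforms can serve different outputs, or that residual AMPK of either kind is enough, particularly if 10 µM is saturating. A separate target comes third.

Before ordering cells, blot any leftover lysates for α1, α2 and phospho-ACC. If the compound still raises phospho-ACC well after knockdown, you haven't removed enough AMPK to test the question.

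The next experiment is PRKAA1 and PRKAA2 knockdown, separately and combined, against a matched amount of non-targeting siRNA. Wait 72 to 96 hours, confirm protein loss and that each siRNA spares the other isoform, and test 0, 1, 3, 10 and 30 µM, reading phospho-ACC, lipogenesis and glucose output. If cells are short, run the singles at just 0 and 10 µM. Include a direct activator such as MK-8722 at about 1 µM to show that the double knockdown blocks AMPK signalling. Start with your best donor, and check that control cells still respond to glucagon at that age, because gluconeogenesis fades in culture. Deplete glycogen first and supply 10 mM lactate with 1 mM pyruvate.

In parallel wells, measure oxygen consumption and adenine nucleotides within the first hour or two, with phenformin as a positive control.

If double knockdown removes both effects, AMPK explains both. Losing the glucose effect with α2 knockdown alone suggests that the isoforms divide the work, whereas needing the double suggests redundancy. If glucose suppression survives loss of the phospho-ACC response in the double knockdown and tracks falling respiration, pursue energy stress. If it survives with normal energetics, compare lactate with glycerol as the substrate to locate the block. Should knockdown stay incomplete, use AMPKα1/α2 double-knockout mouse hepatocytes.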